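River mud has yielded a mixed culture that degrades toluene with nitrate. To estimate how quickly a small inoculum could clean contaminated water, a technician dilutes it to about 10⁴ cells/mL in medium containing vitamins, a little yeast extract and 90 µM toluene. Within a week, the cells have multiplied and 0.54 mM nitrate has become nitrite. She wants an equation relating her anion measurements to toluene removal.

Complete oxidation of toluene releases 36 electrons. Nitrate accepts two in becoming nitrite, or five in becoming nitrogen gas. With N as nitrate consumed and P as nitrite formed, denitrification therefore accepts:

E = 2P + 5(N − P).

Every donor contributes. If T is toluene consumed, f is the fraction of its electrons respired, and B is electrons from other donors, then:

E = 36fT + B.

The familiar T = P/18 follows only when N = P, f = 1 and B = 0. It gives 30 µM here. However, after heavy dilution, nondegraders may grow first on additives, so B could explain everything. Provisionally, report nitrate reduction with probably little toluene removed. Later, further reduction of nitrite can make even background-corrected P/18 too low.

Estimate B from toluene-free bottles, and compare (E − B)/(36f) with toluene loss measured by gas chromatography in replicates, including uninoculated and additive-free controls. This sequence is extrapolated from benzene cultures, so plot P against N and check whether toluene starts falling where the slope drops below one.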